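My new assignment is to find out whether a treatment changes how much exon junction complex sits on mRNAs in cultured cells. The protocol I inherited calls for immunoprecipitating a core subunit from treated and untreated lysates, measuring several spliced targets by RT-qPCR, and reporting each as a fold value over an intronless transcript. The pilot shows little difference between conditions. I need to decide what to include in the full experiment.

Would this readout move if the treatment weakened binding everywhere? Possibly not. Intronless RNAs, taken together, crosslink to eIF4A3 and Casc3 above control levels. If my reference is among the bound ones, it shrinks every fold value, and it could fall in step with the targets and hide an effect.

What I most need to add is a control IP for each lysate, using an equal quantity of matched irrelevant antibody. I will convert every IP to percent input, 100 × f × 2^(Cq_input − Cq_IP), taking f as input volume over the volume used per IP and using each condition's own input. Then I will divide specific by control, amplicon by amplicon, and compare conditions on a log scale across biological replicates, keeping both recoveries visible. Three intronless transcripts will come along as likely weak binders, with no-RT checks.

I don't know that the pilot was biased, since some labs see no signal on particular intronless RNAs. To find out, I will deplete the subunit and confirm its loss. A usable negative should be near control both before and afterward.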